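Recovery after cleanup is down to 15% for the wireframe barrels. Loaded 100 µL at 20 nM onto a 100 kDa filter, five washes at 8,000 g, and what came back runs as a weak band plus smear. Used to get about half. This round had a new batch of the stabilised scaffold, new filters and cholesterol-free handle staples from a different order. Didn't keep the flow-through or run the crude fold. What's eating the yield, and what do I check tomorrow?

My first suspect is the new scaffold folding poorly, with the filter then losing the damaged material. Simple sticking would give a weak but sharp band, whereas a smear suggests misfolding, aggregation or breakage. Five washes at 8,000 g could make any of those worse.

Tomorrow, fold small reactions crossing old and new scaffold with old and new handles. Run them crude, beside bare scaffolds, on cold 1.5 to 2% agarose with 11 mM MgCl2. Filter a good fold too, through both filter lots if possible, keeping every fraction.

- If the smear follows the scaffold, check its integrity and concentration by gel, then screen 12 to 20 mM magnesium with a slower ramp. If it's phosphorothioate stabilised, check this batch's α-thio-dNTP share and, if it's high, remake it at about 15 to 20%. Folding can suffer by around 35% even when the PCR looks fine.
- If the crude folds are sharp, blame the cleanup. Product in the flow-through means a leaky or too open membrane, while product missing everywhere means adsorption. Prewet with folding buffer, use three washes at 2,000 to 3,000 g, stay above 50 µL and rinse the membrane when collecting.
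- If it follows the handles, check their sequences and concentrations against the old order, and remake the pool.

Confirm that the wash buffer contained magnesium, too. If filters remain poor, precipitate with an equal volume of 15% PEG 8000 and 500 mM NaCl in folding buffer, spinning at 16,000 g for 25 minutes.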